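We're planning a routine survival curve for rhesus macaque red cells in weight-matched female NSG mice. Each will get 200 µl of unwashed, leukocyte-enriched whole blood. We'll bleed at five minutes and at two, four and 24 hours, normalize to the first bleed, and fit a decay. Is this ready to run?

Your first look comes some time after the process starts, and by then a brief early state can have gone. In worm embryos, a DNA-unwinding enzyme that loads onto chromosomes but stays inactive can be absent by mitosis, possibly through instability, and so seems never to have loaded. Cells that circulate and promptly leave would be equally invisible to you, making survival look too good.

Human cells in NSG mice are partly sequestered within five minutes. With blood prepared like yours, normalized red cells then tend to pass 100% over two to four hours, probably as cells come back. For macaque cells that is only a suspicion, so first run a pilot with frequent bleeds from one minute. Add about 20 µl of washed fluorescent mouse red cells, and compare each macaque-to-tracer ratio with the syringe's. If it falls and rebounds, drop the simple decay fit.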